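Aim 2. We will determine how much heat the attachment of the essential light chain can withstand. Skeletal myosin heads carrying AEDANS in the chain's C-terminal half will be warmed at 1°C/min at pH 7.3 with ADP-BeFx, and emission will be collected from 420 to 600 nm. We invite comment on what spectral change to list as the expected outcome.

Review. This aim follows a passage from bound to free, but characterises only the starting material. It is natural to fill the gap by picturing a newly exposed probe and predicting redder light. Yet a liberated subunit has surfaces and crevices of its own, and these set the final signal. Its direction has to be found by measurement.

In this case the available spectra, though few, put the bound light chain near 491 nm and the free one near 486 nm. A proposal promising a red shift could therefore lead you to treat the very signature of detachment as burial in denatured heads, and to overstate how well the attachment survives.

I would list a blue step, with a midpoint around 50–53°C under these conditions, and describe it as probable release from the heavy chain accompanying regulatory-domain unfolding. Make that assignment conditional on two additions. Before heating, measure your labelled chain both alone and on the head to establish what release looks like at your site. Then put the isolated chain through the same 1°C/min ramp, where its I450/I535 should remain steady.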